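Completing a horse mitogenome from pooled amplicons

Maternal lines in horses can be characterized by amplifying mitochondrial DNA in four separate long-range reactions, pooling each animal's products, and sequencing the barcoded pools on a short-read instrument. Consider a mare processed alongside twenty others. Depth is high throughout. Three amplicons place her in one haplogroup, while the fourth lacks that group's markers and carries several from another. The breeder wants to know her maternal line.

Mitochondrial DNA does not recombine, so this pool probably combines two horses. Neither depth nor a three-to-one majority identifies the mare. The fourth amplicon is the likelier intruder, but it could be her only contribution, and repeating it alone leaves the others unverified.

From her original extract, re-amplify the whole fourth amplicon and at least one other containing diagnostic sites. Classify each independently. If the fourth now matches the reconfirmed majority, replace it entirely. If the majority changes instead, resequence the genome. If both lineages remain, investigate contamination or nuclear copies.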